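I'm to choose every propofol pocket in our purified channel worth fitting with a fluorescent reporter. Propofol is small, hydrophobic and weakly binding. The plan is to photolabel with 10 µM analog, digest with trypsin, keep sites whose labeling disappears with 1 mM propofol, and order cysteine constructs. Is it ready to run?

One compulsory test decides everything. Such tests lose whichever true cases lack the expected behavior. Prion protein dried on steel can survive protease without its customary size shift, so demanding the shift misses contamination.

My demand is protection, and I could end up with too few pockets. A real site can stay labeled under a 100-fold excess, perhaps because the probe binds tighter or both molecules fit, though the evidence is from one channel.

So, not ready. I'll add 3, 10, 30 and 100 µM probe and favor sites that label early and plateau. Protected ones go first. Unprotected ones stay unresolved, advancing with structural or functional support. Before placing reporters, I'll dock both ligands, since the pocket may lie one or two helical turns from the adduct.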